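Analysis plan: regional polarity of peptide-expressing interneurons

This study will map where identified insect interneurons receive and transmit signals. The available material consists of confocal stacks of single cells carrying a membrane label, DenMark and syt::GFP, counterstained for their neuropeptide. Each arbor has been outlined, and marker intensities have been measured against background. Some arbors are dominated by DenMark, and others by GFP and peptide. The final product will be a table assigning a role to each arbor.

Classifying DenMark-dominated arbors as purely receptive could undercount outputs. Syt::GFP may preferentially accompany dense-core vesicles, leaving clear-vesicle synapses undetected. Peptide-rich puncta will therefore not serve as positive controls for those synapses.

We will additionally image nsyb::GFP and compare it with peptide staining in each arbor. DenMark plus nsyb::GFP without peptide will be scored as provisionally mixed. Negatives based solely on syt::GFP will remain unresolved. Because these vesicle preferences are inferred from limited evidence, disputed arbors will undergo serial immunogold electron microscopy to seek clear-vesicle clusters apposed to postsynaptic thickenings.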